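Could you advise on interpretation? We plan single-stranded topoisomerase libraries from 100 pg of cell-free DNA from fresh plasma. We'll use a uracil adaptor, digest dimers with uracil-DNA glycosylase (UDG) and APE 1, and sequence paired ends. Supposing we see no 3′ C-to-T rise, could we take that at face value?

An absence measured after a cleanup invites caution, because cleanups can strip more than they are meant to. In microscopy of influenza antibodies, for instance, binding sites can go undetected, possibly because weakly bound antibody fragments drop off during purification.

With ancient DNA, your digestion would attack the uracils left by cytosine deamination, and can wipe out the 3′ rise despite normal yields. But it needs uracil in the inserts to do that, and fresh cell-free DNA has a negligible amount. A flat profile is what your material should give, so accept it.

Keep the uracil adaptor. Add 1 µL of each enzyme to the 50 µL PCR mix, and incubate at 37°C for 15 minutes before fill-in.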